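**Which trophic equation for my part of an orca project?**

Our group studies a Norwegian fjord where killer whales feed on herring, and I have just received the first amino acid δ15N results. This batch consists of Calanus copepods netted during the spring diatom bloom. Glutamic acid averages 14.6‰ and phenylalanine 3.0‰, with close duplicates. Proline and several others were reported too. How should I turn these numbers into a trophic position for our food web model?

**Best answer**

These values arise because consumers preferentially shed light nitrogen as they process amino acids. Glutamic acid gets markedly heavier at each feeding step, while phenylalanine stays near its value in the algae, so the gap counts the steps.

That count falls short in whale tissue, where the gap widens less per step than assumed. For killer whale skin, people may use proline in place of glutamic acid, although results differ among labs and you would have to test it against known diets.

Your batch, though, is copepods feeding on a diatom bloom. Small aquatic grazers are just the sort of animal the standard calibration describes well, and the whales above them have no bearing on it. Go ahead with the usual equation:

TP = 1 + (Glu − Phe − 3.4)/7.6

Your means give 1 + (14.6 − 3.0 − 3.4)/7.6, or about 2.1, which suits a mainly herbivorous animal. Calculate it for each sample, and carry through the uncertainty in both the measurements and the constants.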